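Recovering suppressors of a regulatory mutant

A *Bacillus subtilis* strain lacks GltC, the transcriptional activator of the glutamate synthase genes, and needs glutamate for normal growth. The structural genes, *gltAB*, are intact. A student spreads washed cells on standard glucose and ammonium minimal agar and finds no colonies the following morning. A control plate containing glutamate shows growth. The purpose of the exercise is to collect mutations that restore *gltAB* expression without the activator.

Scoring these plates as negative after one night would confuse slow colony formation with an absence of mutants. Single cells on minimal agar commonly need a few days to become visible, and the plates should go back into the incubator.

The recipe can stay as it is. Medium composition becomes suspect when the assimilating enzyme itself is gone and growth must depend on a poor substitute. Aspartase working in reverse, for example, can require roughly five times the customary ammonium before suppressors are readily recovered. In this exercise, however, *gltAB* is intact. The desired mutants will use the same efficient pathway as the wild type, for which standard agar supplies ample ammonium.

Continue incubation at 37°C and inspect daily for about a week. Purify colonies on the same agar, then sequence the *gltAB* promoter region, turning to genome sequencing for isolates with no change there. Take isolates from separate starter cultures to avoid collecting siblings. Should the plates remain bare, spread more cells from additional cultures.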